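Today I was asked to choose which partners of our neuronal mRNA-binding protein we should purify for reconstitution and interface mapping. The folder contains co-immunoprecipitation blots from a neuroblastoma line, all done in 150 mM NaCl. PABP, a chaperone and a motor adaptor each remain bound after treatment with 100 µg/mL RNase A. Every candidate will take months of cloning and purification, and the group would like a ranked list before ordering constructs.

My ranking depends on which partners are held by protein, and these blots do not settle that. Some mRNA-protein particles resist this RNase dose at 150 mM NaCl, apparently through tight packing. We could spend months seeking an interface between proteins that merely share a transcript. I need to digest under conditions that loosen the particles first.

1. I will lyse cells in 20 mM Tris pH 7.4, 150 mM NaCl and 1% Triton X-100 with protease inhibitors, then pre-clear.
2. I will dispense six 900 µL portions. Pairs will get 3, 63 or 93 µL of 5 M NaCl, giving 150, 450 or 600 mM in a final 1 mL.
3. One tube per pair will get 5 µL of 20 mg/mL RNase A, for 100 µg/mL, and the other will get buffer. I will bring all to volume. Without those controls, I could mistake salt damage for RNA dependence.
4. I will start with 30 minutes at 25 °C. That is unvalidated and salt affects the enzyme, so I will measure surviving RNA and adjust.
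5. I will immunoprecipitate, wash everything identically, and blot for bait and candidates.
6. Over about four independent experiments, I will calculate retention at each concentration as digested partner/bait divided by undigested partner/bait.

I will read each candidate at the highest salt where its control still binds. Any that RNase releases there goes to the bottom of my list. Any retained throughout goes to the top, especially if another is released in the same tube. PABP must also survive RNase I, since RNase A barely cuts poly(A). If salt alone removes a candidate, I will try an intermediate concentration and otherwise mark it unresolved.

The evidence for protection is slim, so all three may hold. Even then, direct contact is something the purified proteins will have to show.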